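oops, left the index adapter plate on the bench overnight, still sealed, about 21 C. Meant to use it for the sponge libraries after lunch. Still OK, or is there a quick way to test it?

It should be fine, so go ahead after lunch. Adapters tolerate a sealed night at 21 C well. Spin the plate down before opening it, check that the seal is tight and the volumes look even, and keep it cold until use. Skip any wells that look low, and don't heat the plate, since that can separate the adapter strands.

I wouldn't bother testing unless the sponge material is irreplaceable. In that case, prep one library from control material first and look for your usual yield and size, with no extra adapter dimer.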